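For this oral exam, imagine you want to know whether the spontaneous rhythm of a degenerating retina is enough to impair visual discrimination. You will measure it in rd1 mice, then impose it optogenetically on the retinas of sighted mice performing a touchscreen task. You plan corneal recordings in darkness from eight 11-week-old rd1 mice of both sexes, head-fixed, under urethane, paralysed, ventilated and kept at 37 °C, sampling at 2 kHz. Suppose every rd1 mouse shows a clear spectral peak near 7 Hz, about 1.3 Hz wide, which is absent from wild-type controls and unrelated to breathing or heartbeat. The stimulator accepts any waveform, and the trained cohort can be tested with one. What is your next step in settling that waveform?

We have a narrow peak near 7 Hz in all eight rd1 mice, absent from controls and unrelated to breathing or heartbeat. The natural move is to program a 7 Hz waveform with enough jitter to match the 1.3 Hz width. But the trained cohort gets only one waveform, so consider how that choice could leave us with a well-executed experiment on the wrong rhythm.

Could the peak be an artefact? Paralysis removes muscle activity and eye movements, and equipment noise should also appear in controls. Sampling at 2 kHz is ample, and holding the animals at 37 °C excludes slowing through body cooling. Darkness differs from the touchscreen chamber, but at eleven weeks these retinas have lost their rods and most cone function, so I rank that concern low. The corneal signal does not tell us exactly how ganglion cells fire, although it should preserve the period of their shared drive.

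That leaves a difference between the two halves of the experiment. Every measurement was made under urethane, whereas the mice doing the task will be awake. The rhythm is thought to arise among electrically coupled amacrine and bipolar cells, whose timing depends on membrane potential and synaptic input. Urethane reaches the retina and acts on both inhibitory and excitatory receptors, so it could plausibly shift the frequency or make the rhythm unusually regular. Agreement among eight mice cannot reassure us, because all received the same drug.

Would a shift matter? Downstream circuits filter inputs by frequency, and a steady rhythm may be easier to ignore than irregular bursts. Unimpaired performance at 7 Hz could therefore wrongly acquit the natural rhythm.

My next step is to record corneal activity in a few awake, habituated, head-fixed rd1 mice of the same age, and build the waveform from those recordings. I would monitor eye movements to exclude contaminated stretches. I am confident that the peak is retinal, but a meaningful change on waking seems roughly as likely as not, which is too much risk for our only test.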